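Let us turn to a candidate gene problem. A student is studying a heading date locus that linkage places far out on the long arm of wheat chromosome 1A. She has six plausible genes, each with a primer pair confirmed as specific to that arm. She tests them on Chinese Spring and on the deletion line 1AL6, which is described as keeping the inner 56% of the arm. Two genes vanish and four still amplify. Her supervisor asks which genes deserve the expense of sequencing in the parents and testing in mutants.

A wheat cytogeneticist would stop at the name of that line. 1AL6 still carries some markers that belong to the outermost bin, from 0.61 to the telomere. So, although you may be tempted to cross off four genes, she has not yet excluded any.

How can that be? Somebody measured a short chromosome and wrote down 0.56. But she ground up a leaf, and the polymerase had access to the whole genome. If a piece of the supposedly lost end survives somewhere, she gets a band. She will get it again tomorrow, and her nullisomic control will still look perfect. Perhaps the piece was translocated, although that has not been demonstrated.

What should she do? She already knows the arm, so she begins by testing all six genes on two independent deletions, 1AL1 at 0.17 and 1AL3 at 0.61. She adds several markers known to be scattered along the distal region, because just one could miss the trouble.

Then she lines up the stocks by length. Think of cutting a ribbon shorter and shorter: whatever an early cut removes cannot come back after a later one. If one stock keeps bringing several markers back, she stops believing its boundary and checks what other aberrations are recorded for it.

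Now she reads the stocks that obey the rule. A gene found in both 1AL1 and 1AL3 lies inside 0.17. A gene found only in 1AL3 lies between 0.17 and 0.61. A gene missing from both is distal, and it stays on her list whatever 1AL6 says. Last, she looks for general agreement with linkage or synteny.

While she waits for seed, the two missing genes are probably distal, though not necessarily neighbours, and the other four are unresolved candidates. This warning rests on little evidence, and we do not know how often it applies. Her own comparison will settle it for these genes.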